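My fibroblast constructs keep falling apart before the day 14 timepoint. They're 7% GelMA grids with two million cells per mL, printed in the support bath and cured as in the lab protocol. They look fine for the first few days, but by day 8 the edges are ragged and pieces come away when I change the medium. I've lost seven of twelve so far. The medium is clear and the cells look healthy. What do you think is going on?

Most likely the grids start out weak, and the fibroblasts finish them off. These cells digest and pull on GelMA, so a marginal gel often fails after about a week. Clear medium and healthy cells make contamination unlikely.

I would consider these causes, in order:

1. The strands are porous or poorly fused. If your bath is gelatin slurry, prints can be far softer than the same ink cast, probably because trapped particles melt out. Reduce the layer height to about 60 to 70% of the strand width and print a solid rim. That helps fusion, but pores within strands may remain, so you may also need 10% GelMA.
2. The cure is weak because photoinitiator diffuses out of thin strands into the bath within minutes. Add it to the bath at the ink's concentration, typically 0.1 to 0.25% for LAP, and cure each grid straight after printing. Check viability the next day.
3. The cells are degrading even a well cured gel too quickly. Try one million cells per mL or 10% GelMA, or add 0.5 to 1% methacrylated hyaluronic acid, which resists collagenase. These changes affect cell behavior, so try them last.

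To tell them apart, run three grids each of your current recipe, a cell-free version and a cellular version with initiator in the bath, plus thin cast discs with cells. If cell-free grids also crumble, the problem is fabrication. If they survive, the cells are contributing, but a better cure may still solve it, and the supplemented bath will show that. If only the cast discs last with cells, strengthen the printed recipe or cast instead. If even the cast discs erode, check the lamp output and then change the formulation. For an earlier hint, look at the fragments you have now: intact strands separating at crossings suggest poor fusion, while thinning, mushy ones suggest degradation.

Move the five survivors into cell strainers or inserts using a spatula, and change half the medium at a time by pipette against the wall. If they are already fraying, fix one or two now so that you get some data from this batch.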